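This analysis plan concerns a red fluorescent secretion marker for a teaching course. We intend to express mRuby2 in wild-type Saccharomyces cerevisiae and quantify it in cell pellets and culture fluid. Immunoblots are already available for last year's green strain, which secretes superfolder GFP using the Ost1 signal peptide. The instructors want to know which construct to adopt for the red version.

A quick verdict would wrongly assume that GFP's best leader is also mRuby2's. Superfolder GFP needs the α-factor pro region mainly for posttranslational endoplasmic reticulum entry, which cotranslational Ost1 bypasses. For that reporter, the Ost1–pro hybrid leaves this compartment faster and succeeds in Pichia pastoris, but in our host secretes less, with greater Vps10-dependent loss.

mRuby2 may favor the hybrid, although evidence is indirect and findings vary across laboratories. We will therefore integrate single copies with Ost1 alone, the hybrid and the complete α-factor leader, then select by immunoblot yield and correct product size.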